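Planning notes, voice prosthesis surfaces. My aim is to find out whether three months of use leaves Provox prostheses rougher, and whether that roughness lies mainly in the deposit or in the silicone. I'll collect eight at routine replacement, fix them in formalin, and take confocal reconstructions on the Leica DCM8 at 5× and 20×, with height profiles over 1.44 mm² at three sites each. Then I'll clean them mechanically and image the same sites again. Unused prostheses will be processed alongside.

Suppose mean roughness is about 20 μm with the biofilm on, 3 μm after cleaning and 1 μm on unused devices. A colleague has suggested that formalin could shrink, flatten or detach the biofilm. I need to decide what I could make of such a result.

Formalin can shrink a hydrated biofilm somewhat, and loose material may wash off, but cured silicone is essentially unaffected, and the unused devices get the same treatment. Shrinkage or flattening would mostly lower the reading with the deposit on, making its contribution look smaller. Patchy detachment could add some relief, but only where there was already a substantial deposit. To overturn my reading, fixation would have to turn a film with a true roughness of roughly 5 μm or less into one measuring 20 μm, which is implausible for a wet fixative that cross-links the material in place.

Use adds about 19 μm over the unused value. Cleaning the same sites removes 17 μm of that and leaves 2 μm. Roughness values are not strictly additive, but that gap is far too wide for the approximation to matter.

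I could conclude that three months of use leaves the prostheses much rougher, about twentyfold as measured after fixation, and that the roughness lies mainly in the removable deposit, with a small residual increase on the cleaned silicone.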